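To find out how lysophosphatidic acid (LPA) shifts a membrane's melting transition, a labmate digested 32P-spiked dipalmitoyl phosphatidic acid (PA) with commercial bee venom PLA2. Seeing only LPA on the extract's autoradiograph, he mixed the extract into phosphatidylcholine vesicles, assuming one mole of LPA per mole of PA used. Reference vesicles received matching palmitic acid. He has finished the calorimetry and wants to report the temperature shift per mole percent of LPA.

The slope depends on a membrane composition he has not established. Phosphatase activity in the enzyme could have changed some LPA into monopalmitin, which loses the label but stays in the extract. His vesicles would then hold less LPA than stated, plus another lipid that can affect melting and is absent from the reference.

He should first separate leftover extract in hexane/diethyl ether/acetic acid, about 60:40:1, alongside monoglyceride, diglyceride and fatty acid standards, and stain with primuline. He should also repeat the incubation with and without enzyme, count the input and both phases, and resolve aqueous phosphate from LPA chromatographically. The extra phosphate counts with enzyme, divided by input counts, give the share dephosphorylated. The phosphatase is only inferred and no usual share is known, so his own lot must settle it.

If both checks show negligible conversion, he can recalculate the slope using recovered LPA counts divided by the PA's decay-corrected specific activity. Otherwise, he needs new vesicles made with TLC-purified, restained and quantified LPA, because correcting the concentration cannot remove monopalmitin's contribution.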